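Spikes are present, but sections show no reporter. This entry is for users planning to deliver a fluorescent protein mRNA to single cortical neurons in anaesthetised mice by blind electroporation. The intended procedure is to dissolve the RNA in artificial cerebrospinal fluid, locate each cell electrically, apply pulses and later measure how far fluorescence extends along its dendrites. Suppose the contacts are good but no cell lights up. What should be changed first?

The RNA is dissolved in an extracellular solution. With plasmid cargo, blind electroporation in mouse cortex fails to label neurons when the pipette holds artificial cerebrospinal fluid or saline, even though both detect cells. Potassium gluconate internal solution gives labelled neurons. Whether mRNA behaves the same way is unsettled, so regard your present fill as unproven and make replacing it the first thing you try. Good contacts are no evidence that it supports transfection.

Using RNase-free reagents, prepare 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP. Adjust to pH 7.3 and 290 mOsm. Include Alexa-594 at 250 µg/ml, add the RNA and filter at 0.2 µm. Retain the buffer and both nucleotides, since the benefit has not been pinned to one ingredient.

If sections remain dark with this fill, inspect the RNA for degradation, the tips for clogging and the pulses for delivered current. For the next session, keep your RNA dose and pulses unchanged and load the complete internal solution.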